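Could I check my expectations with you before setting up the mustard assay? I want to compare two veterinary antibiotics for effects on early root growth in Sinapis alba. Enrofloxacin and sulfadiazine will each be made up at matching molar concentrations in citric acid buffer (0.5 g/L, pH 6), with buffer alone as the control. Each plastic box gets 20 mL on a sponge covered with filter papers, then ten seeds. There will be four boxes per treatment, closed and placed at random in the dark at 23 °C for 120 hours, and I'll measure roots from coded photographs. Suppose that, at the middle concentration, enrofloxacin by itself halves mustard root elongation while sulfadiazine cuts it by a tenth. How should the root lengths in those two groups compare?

In this kind of assay, the sponge acts as a reservoir and keeps the paper wet, so the emerging roots are in contact with the test solution throughout. Over five days in the dark they grow mostly on seed reserves, and since they start from nothing, final length is a direct measure of elongation. Closing the boxes limits evaporation, and darkness protects the enrofloxacin, which is sensitive to light.

I do wonder about the citrate, since it binds calcium and other metals and could affect roots itself. But 0.5 g/L is only about 2.5 mM, and it is the same in every box, including the controls. It might shift the baseline length somewhat, but there is no good reason to expect it to erase or reverse a gap as large as the one you describe. It also helps keep the two drugs at the same pH, which matters for their uptake.

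So I would expect clearly shorter roots with enrofloxacin, at about 50% of the buffer control, against about 90% with sulfadiazine. That makes the enrofloxacin roots roughly 0.56 times as long, or about 44% shorter. If the controls reached 60 mm, for example, you would see about 30 mm and 54 mm.

Use the four box means per treatment as your replicates. The difference between the drugs should be easy to see, although sulfadiazine's small reduction from the control may be lost in the variation between boxes.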